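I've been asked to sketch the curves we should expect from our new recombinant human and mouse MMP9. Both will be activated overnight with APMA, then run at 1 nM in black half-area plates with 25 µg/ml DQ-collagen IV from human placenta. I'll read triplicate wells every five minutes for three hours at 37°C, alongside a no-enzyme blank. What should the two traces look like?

My sketch would have one substrate speaking for enzymes from two species. A shared name doesn't guarantee shared substrates, and a cleavage assay only reports on the particular pair in the well. An enzyme that leaves that substrate alone looks just like one that has died.

These two proteins are only about 75% identical, though that alone can't tell me which would fail. I have to take that from what is known: at 1 nM, human MMP9 digests human DQ-collagen IV reproducibly, while active mouse MMP9 reportedly gives no detectable digestion. The evidence is thin and nobody knows why. If I drew two rising curves, we might end up returning a perfectly good mouse vial.

So I'll draw the human trace climbing and the mouse trace lying on the blank, and confirm it with our own reagents. To compare activity, I'll add wells of 25 µg/ml DQ-gelatin, read for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme. If the mouse enzyme cuts gelatin and the human enzyme cuts our collagen lot, the flat line belongs to that one pairing. Only if it also fails on gelatin will I question the mouse preparation.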